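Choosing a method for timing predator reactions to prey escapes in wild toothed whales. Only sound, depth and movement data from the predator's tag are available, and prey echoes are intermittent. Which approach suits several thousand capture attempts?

I would time escapes from echograms in the subset of attempts with clear prey echoes, and detect reactions automatically in click interval and jerk. Echoes are your only independent record of when the prey moved, so a few hundred good events are worth more than thousands timed from the predator's behaviour alone.

Detect buzzes automatically, then screen their echograms for traces that continue through a sudden change in closing speed. Fit a two-segment line to prey range to locate the onset, checking that the whale's own movement does not explain it. Where onset falls in a short gap, keep it as a time interval.

Look for the first sustained response within about half a second, using minimal smoothing and thresholds that give about 5% false alarms in buzzes without escapes. Analyse clicks and jerk separately, because jerk also marks strikes. Depth changes too slowly to help with timing. Hand-check about 100 events, scoring escape and response independently, and bootstrap confidence intervals by whale.

If single responses are noisy, average them aligned on escape onset. For prolonged chases, cross-correlating detrended prey range and click interval works better. Attempts without echoes can show how often similar responses occur, but cannot give a latency. Compare their depth and buzz duration with your subset, since prey that stay in the beam may be unrepresentative.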